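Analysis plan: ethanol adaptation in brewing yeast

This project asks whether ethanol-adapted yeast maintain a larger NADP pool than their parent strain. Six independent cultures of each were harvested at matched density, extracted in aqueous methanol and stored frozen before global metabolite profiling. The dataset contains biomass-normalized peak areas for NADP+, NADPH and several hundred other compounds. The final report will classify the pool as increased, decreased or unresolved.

NADP cofactors can decay and interconvert unequally between groups in generic extracts, so replicated profiles may point the wrong way. How commonly this happens in yeast is uncertain.

We will check precursors and pentose phosphate intermediates for contradictions, then remeasure five fresh cultures per strain regardless. Extraction will use cold, acidified solvent, neutralized after about three minutes, followed by same-day targeted LC-MS with fresh standards. Separate spikes of each cofactor will test recovery and interconversion in both strains. Classification will follow (moles NADP+ + moles NADPH)/protein, provided recovery differences are well below the effect.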